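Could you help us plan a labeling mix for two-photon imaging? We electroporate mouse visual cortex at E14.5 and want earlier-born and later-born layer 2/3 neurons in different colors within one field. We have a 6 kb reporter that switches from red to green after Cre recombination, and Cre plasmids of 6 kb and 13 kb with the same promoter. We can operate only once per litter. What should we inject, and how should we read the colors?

Use the 13 kb Cre, because the length mismatch is what staggers the cohorts. Expect green neurons to be later-born and more superficial, although a dilution argument predicts the opposite. Large DNA seems to stop near the ventricular surface, where later neurons originate, while the small reporter also reaches older, departing cells, which stay red.

1. Check supercoiling by running both stocks uncut on a gel, and keep them cold.
2. Inject about 2 µg/µL reporter with 15–25 ng/µL Cre.
3. Compare doses between hemispheres until red and green counts are similar, repeating this for every Cre stock. Near 150 ng/µL, red can vanish and green can fade.
4. Measure each soma's depth below the pia in your stacks. Calculate mean red depth minus mean green depth, giving one value per mouse.
5. Confirm that two equally sized fluorescent plasmids give no offset, and exchange fluorophores to exclude a brightness artifact.

The bands will overlap substantially, so color indicates birth order only on average. Supporting data are sparse, so measure your separation in pilot sections before implanting windows.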